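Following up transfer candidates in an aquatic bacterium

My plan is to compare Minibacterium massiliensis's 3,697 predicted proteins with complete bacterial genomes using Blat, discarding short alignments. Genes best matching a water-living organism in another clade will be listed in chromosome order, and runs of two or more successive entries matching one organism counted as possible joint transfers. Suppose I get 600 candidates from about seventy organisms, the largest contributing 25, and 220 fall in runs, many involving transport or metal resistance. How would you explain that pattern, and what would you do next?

Let's stand where Minibacterium stands. DNA reaches it in fragments or on mobile elements, often several genes long. A lone pump subunit is useless, whereas a complete metal efflux system can pay off at the next exposure. Over generations, useless passengers decay, so we would expect functional clusters to be what remains when we sequence it.

Could a limited donor pool produce these runs by chance? With seventy equal contributors, neighbouring entries match about once in seventy. Even with unequal contributions, the probability cannot exceed about 25/600, or 4%. Each gene has two neighbours, so we expect roughly 17 to 50 genes in runs. Our 220 is over four times the upper figure, so chance doesn't explain it.

We should also consider an inherited operon that sequenced relatives have lost, since its genes would share a distant best match. That could explain individual runs, though transport and metal resistance clusters are commonly mobile.

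Our likeliest reading is therefore that many genes arrived in blocks, plausibly helping with life in water. Next we confirm that run members are physical neighbours, compare gene order with the matching organism, and look for integrases and unusual composition. Trees including close relatives will then test each block's origin, since the best match may only be the donor's relative.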